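Reading hastily, I'd take a blank antibody capture to mean that a heat shock gene forms no RNA–DNA hybrids, especially with a steadily transcribed control gene reading positive. Yet a method using crosslinked cells indicates that it does. Unfixed, those hybrids probably don't survive DNA isolation.

Macrophage harvesting holds a similar trap. Cells released from plastic by lengthy, warm enzyme treatment stain weakly for the marker CD11b, probably because it gets digested too. In each case, a loss at the bench passes for a property of the cell.

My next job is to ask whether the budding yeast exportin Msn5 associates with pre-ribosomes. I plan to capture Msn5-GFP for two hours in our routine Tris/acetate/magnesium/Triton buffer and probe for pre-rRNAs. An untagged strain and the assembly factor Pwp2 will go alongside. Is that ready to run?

I'm asking an association of unknown stability to survive purification, and a sturdy control can come through while a frailer target disappears. Pwp2 is my steadily transcribed gene, and the buffer is my harvesting step. I could wrongly dismiss Msn5.

With the related exportin Crm1, this buffer can lose every pre-rRNA, while a phosphate formulation recovers 35S, 27S and 20S without fixation or added Ran. The mechanism is unknown, so I can only suspect it of Msn5. I'll divide each extract between our buffer and 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40, adding Crm1-GFP as another control. Enrichment with Msn5 only in phosphate would show that our routine misses the association.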